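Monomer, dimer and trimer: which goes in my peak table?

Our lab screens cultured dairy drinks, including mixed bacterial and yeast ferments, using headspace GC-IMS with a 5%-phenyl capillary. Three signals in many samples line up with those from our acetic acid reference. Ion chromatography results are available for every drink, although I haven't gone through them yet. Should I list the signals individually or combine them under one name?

Best answer: Keep them separate, because they may belong to two other compounds. Ethyl acetate and diacetyl can jointly reproduce that three-signal pattern, and acetic acid itself sometimes gives nothing in dairy at about 700 mg/L. Combining them could overstate the acid and hide two important aromas.

Open those chromatography results first. Find a comparable drink with little yeast activity and at least as much acetic acid as the ones showing the pattern. If it lacks the signals, the acid is an unlikely source. Without such a drink, spike one with acid, restore its original pH and see whether they increase.

Also record individual references for the acid, ethyl acetate, diacetyl and ethanol under your sample conditions. Don't assume the overlap, since findings are mixed and some 5%-phenyl systems separate these compounds well.

If the matrix check goes against the acid, list only signals matching your aroma references as tentative ethyl acetate or diacetyl. Footnote any overlap and use ion chromatography for the acid. To pull overlapping diacetyl away, try a polar column or a drift temperature near 120 °C where the hardware allows, then verify with fresh references and an ethanol-rich drink.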